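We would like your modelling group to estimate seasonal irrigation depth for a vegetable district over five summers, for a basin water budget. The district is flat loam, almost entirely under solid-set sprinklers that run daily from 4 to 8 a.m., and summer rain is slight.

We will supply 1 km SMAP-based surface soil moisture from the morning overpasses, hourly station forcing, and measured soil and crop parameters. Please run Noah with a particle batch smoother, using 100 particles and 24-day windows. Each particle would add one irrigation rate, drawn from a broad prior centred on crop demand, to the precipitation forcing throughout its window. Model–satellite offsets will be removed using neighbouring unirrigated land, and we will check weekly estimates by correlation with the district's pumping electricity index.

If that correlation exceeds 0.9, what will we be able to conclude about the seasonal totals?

SMAP's morning overpass comes at about 6 a.m., halfway through your sprinkler run. The satellite will therefore see soil that is being watered, whereas each particle spreads its water over all 24 hours. For an illustrative 6 mm a day, the fields receive 1.5 mm an hour at overpass, while the model receives only 0.25.

That matters because the satellite senses just the top few centimetres, where fresh water sits before moving down. I would expect the smoother to match this briefly wet surface by favouring particles with too much daily water. Wet foliage and the model's thicker top layer complicate the comparison, so I am only moderately sure the bias will be upward, and I cannot give its size.

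Other explanations for error worry me less. Slight rain leaves little to confuse with irrigation, flat ground limits runoff, and nearly complete sprinkler coverage reduces pixel mixing. Measured soil and crop parameters constrain drainage and water use, and 100 particles should be adequate for one unknown rate per window. The unirrigated land can remove a general offset, but it cannot reveal one that appears only when sprinklers are running.

Would the electricity check catch it? Correlation is unchanged if every estimate is multiplied by a constant or has a constant added. Since the schedule is the same every day, the error should be systematic, and estimates that were all half again too large could still correlate above 0.9. Both series also follow crop demand, so even the prior might correlate well. Five summers would repeat the bias without averaging it away.

I am therefore confident that a high correlation would show only that we track the weekly rise and fall of pumping. It would not establish the seasonal depths your budget needs.

I would run the smoother with each particle's daily water applied between 4 and 8 a.m., comparing model and satellite at the actual overpass time. Before the totals enter the budget, I would check their magnitude against metered volumes from a representative set of wells for at least one season.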